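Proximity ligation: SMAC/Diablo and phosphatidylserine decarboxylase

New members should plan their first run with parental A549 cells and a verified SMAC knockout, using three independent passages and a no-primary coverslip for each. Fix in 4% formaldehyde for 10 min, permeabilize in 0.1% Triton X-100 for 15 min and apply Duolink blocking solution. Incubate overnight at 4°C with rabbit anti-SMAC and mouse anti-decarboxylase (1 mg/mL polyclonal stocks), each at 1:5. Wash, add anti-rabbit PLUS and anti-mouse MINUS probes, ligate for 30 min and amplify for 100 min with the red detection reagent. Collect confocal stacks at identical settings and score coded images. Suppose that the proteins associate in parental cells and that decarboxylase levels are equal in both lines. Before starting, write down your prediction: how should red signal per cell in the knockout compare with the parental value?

Let's follow a red spot from its origin. We fix the proteins in place, open the membranes and add two primaries. The probes then find rabbit and mouse antibodies, and any pair within roughly 40 nm can template a DNA circle that is amplified. So what we count is neighbouring antibodies, and removing SMAC removes the signal only if the rabbit antibody depends on SMAC to stay in the cell.

Where else can that antibody go? A 1 mg/mL stock at 1:5 gives 200 µg/mL, or about 1.3 µM, for each primary. Typical staining uses roughly 1 to 10 µg/mL, so we are 20 to 200 times higher, overnight, with polyclonals. The specific sites saturate, and the excess occupies weak cross-reactive sites and sticks to fixed protein. Blocking and washing reduce this, but are unlikely to clear it at that loading.

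In the knockout, the decarboxylase is still there, carrying mouse antibody. Stray rabbit antibody beside it makes a perfectly good circle, as does a stray rabbit and mouse pair anywhere else. Needing two antibodies normally suppresses background, but chance pairs rise roughly with the product of their bound densities, and we have raised both. Background only has to rival the true signal to spoil the comparison, and here it could easily exceed it.

At the imaging step, crowded spots merge, compressing whatever difference remains. Our no-primary coverslip will look reassuringly dark, because it omits the very reagents causing the trouble.

We should therefore predict abundant red signal in the knockout, probably near the parental value or only modestly lower, even though the association is real. The exact ratio depends on the antibodies. Before the full run, we should titrate each from about 1:100 to 1:2,000, confirm that SMAC immunofluorescence disappears in the knockout, and include controls pairing each primary with concentration-matched nonimmune IgG. Only then should we expect the knockout to fall close to background.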